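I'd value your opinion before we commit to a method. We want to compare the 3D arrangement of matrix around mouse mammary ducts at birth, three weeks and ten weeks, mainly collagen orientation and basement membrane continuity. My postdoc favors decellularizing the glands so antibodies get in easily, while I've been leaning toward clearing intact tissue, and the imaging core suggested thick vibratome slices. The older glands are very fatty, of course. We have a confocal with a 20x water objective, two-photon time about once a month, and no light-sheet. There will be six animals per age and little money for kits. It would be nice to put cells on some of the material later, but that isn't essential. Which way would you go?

I'd clear intact tissue. Decellularization can distort collagen and create the very basement membrane gaps you want to measure. Newborn matrix is especially liable to collapse, which could mimic an age difference.

1. Spread glands on slides and fix in 4% paraformaldehyde for two hours. Keep newborn glands whole and cut older ones into oriented 3 to 5 mm pieces.
2. Delipidate in homemade CUBIC for three to five days, stain for laminin or collagen IV and smooth muscle actin for about four days, then add secondaries and index match.
3. Assess continuity by confocal at matched depths, checking your objective's working distance first. Save two-photon sessions for second harmonic imaging of collagen.

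Pilot one adult gland. If staining penetrates poorly, clear 200 to 300 µm slices, although fat cuts badly on a vibratome. Freeze contralateral glands unfixed for later decellularization and seeding. Crosslinking newborn ones first (5 mM EDC, five minutes) may preserve their shape, but check this on a spare gland.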